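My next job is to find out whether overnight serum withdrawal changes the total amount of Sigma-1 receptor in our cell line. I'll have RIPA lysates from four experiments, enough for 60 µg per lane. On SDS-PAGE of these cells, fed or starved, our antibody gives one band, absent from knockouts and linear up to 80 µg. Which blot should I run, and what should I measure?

Saturation is the obvious concern at 60 µg, but that load sits within the linear range.

This receptor and this much lysate do remind me of labels that catch extra things outside their tested setting, as dendritic cell markers catch precursors in marrow cultures. On heavily loaded native blots, a Sigma-1 antibody that looks clean on SDS-PAGE can give a strong top band that persists in knockouts, inflating the oligomer count.

For that to affect me, I'd have to leave the conditions where the signal's identity is established. But I want total receptor, which needs no preserved complexes. A denaturing gel answers the question, and there the knockout already identifies the band, in these cells and both states.

I'll run ordinary SDS-PAGE at 60 µg, with each fed and starved pair side by side, measure the single band, and normalise it to total protein in its lane.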